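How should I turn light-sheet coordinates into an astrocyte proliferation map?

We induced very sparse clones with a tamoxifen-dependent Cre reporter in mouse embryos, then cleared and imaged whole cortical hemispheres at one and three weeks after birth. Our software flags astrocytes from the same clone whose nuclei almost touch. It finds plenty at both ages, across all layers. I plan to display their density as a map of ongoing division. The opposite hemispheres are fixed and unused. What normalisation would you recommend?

Section the spare hemispheres, stain for Ki67, and map 100 × Ki67-positive labelled astrocytes / all labelled astrocytes by layer and animal.

Normalising the touching pairs will not recover proliferation. Sisters move apart less in older cortex, and many seem to settle beside each other. Expect around one labelled astrocyte in five to be paired at either age, depending on your cutoff, although hardly any divide at three weeks. Clearing captures those lingering neighbours just as sectioning does, so your proposed map would greatly exaggerate late division. Present it as a map of cell arrangement.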